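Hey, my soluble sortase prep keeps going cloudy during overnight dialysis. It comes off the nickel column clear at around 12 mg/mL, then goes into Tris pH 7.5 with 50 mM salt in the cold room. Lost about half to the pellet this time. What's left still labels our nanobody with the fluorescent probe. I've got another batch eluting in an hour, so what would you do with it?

I'd skip the low-salt dialysis, since 12 mg/mL in only 50 mM salt is the likeliest problem. Dilute straight away to 2 to 4 mg/mL in 50 mM Tris, 300 mM NaCl and 10% glycerol, pH 7.5 when cold, then desalt or dialyse into the same buffer.

Add 1 mM EDTA to the collected eluate to catch leached nickel, then 0.5 mM TCEP. Buffer exchange will remove the EDTA, which matters if your sortase needs calcium.

Spin, measure the concentration and flash-freeze aliquots, today if you can desalt. Leave a little in the cold room overnight. If that still clouds, try 500 mM salt and a pH at least one unit from your construct's pI. Keep the last batch's supernatant too, since it still works.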